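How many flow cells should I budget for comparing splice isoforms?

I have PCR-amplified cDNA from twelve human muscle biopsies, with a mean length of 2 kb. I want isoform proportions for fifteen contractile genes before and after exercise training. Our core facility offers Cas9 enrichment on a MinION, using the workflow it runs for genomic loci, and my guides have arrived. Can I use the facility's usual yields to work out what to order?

That workflow suppresses background with phosphatase only, which leaves cDNA's plentiful 3′ hydroxyls free. These seem to pick up adapters that then occupy most available pores without delivering reads. Short Fragment Buffer won't wash them away. Fix this before budgeting:

1. Most importantly, block 2 µg of cDNA using terminal transferase (20 U), ddGTP (0.1 mM) and CoCl₂ (0.25 mM) in 50 µL of transferase buffer. Allow two hours at 37 °C, then 20 minutes at 75 °C, and purify on beads.
2. Dephosphorylate, heat-inactivate and cut as usual.
3. Uncover the ends Cas9 is holding with a thermolabile protease, then heat-kill it. This alone is worth around four times the output.
4. Add dA tails, ligate and clean up.

Then pilot one biopsy, because support for this comes only from abundant human repeats on R9.4.1, and fifteen genes may yield far less. Lingering adapter points to incomplete blocking, while empty pores point to scarce adapted target. Divide the reads you need for your weakest gene by its pilot count to estimate flow cells per sample.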